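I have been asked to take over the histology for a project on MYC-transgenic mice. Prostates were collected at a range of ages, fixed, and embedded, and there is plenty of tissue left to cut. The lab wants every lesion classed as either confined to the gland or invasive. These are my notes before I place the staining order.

My main decision is what counts as proof of invasion. A vanished smooth muscle actin (SMA) sheath is tempting, but cribriform lesions in this model often lose nearly all of it while remaining in situ with some basal cells. I need to see infiltration and complete basal cell loss together.

I'll order adjacent sections for H&E, SMA, and either keratin 5 or p63. Benign glands will tell me whether the basal stain worked. Luminal keratins won't help, as they mark both prostatic intraepithelial neoplasia (PIN) and carcinoma.

SMA will guide me to suspect borders, where I'll hunt for flattened basal cells. Then I'll sort the lesions.

1. I'll record PIN for atypical, polarized columnar cells with open lumens and a mostly intact basal layer.
2. I'll record cribriform PIN for multilayered, unpolarized cells bridging the lumen, with some basal cells and no stromal entry.
3. I'll record apparent microinvasion for small buds or nests reaching stroma through SMA gaps, noting whether basal cells survive.
4. I'll record unequivocal carcinoma for glands infiltrating stroma or fat without any basal cells.

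The last two totals stay separate. Sparse basal cells can miss a section plane, so each negative needs another level.

I must also resist ranking by nuclei. Microinvasion comes out of cribriform lesions looking less atypical than PIN, and marked atypia only returns in larger tumors. Nearby lymphocytes are merely supportive, and I won't demand Nkx3.1 loss or stronger MYC.

Afterward I'll check the ages. The lower-expressing line reaches ventral microinvasion at about a year, and the higher-expressing line sooner. Frequent carcinoma well ahead of schedule would send me back to my basal stains.

These criteria are descriptive, come from FVB mice, and lack validated size cutoffs. I'll confirm our strain, gauge overcalling by scoring a pilot with and without basal stains, and freeze my counting rules before tackling the rest.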